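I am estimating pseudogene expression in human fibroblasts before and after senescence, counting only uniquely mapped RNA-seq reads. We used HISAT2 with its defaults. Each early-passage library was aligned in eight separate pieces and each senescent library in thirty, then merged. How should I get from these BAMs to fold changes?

First realign every library using the same small number of multithreaded processes, then recount and estimate fold changes. HISAT2 learns junctions as it runs, which seems mostly to reveal extra placements. Smaller pieces miss some, making ambiguous reads look unique, and that could masquerade as senescence biology. Splitting can add a percent or two to unique reads and remove around a tenth of secondary alignments while alignment rate barely moves. Evidence is limited, so align one library whole and at both piece counts, and compare those totals and your pseudogene counts.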